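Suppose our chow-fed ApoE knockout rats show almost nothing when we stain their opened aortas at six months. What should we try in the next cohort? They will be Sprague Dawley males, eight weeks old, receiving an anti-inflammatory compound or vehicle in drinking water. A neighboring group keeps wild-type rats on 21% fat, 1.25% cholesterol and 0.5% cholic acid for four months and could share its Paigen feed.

Borrowing that feed would mean taking a dose established in animals that can process it and applying it to animals that largely cannot. The defect that makes a model susceptible to slow disease can also remove its margin against rapid injury. Your neighbors' rats have ApoE to help clear lipoproteins. Yours could be overwhelmed long before plaque develops, leaving the compound untested.

On that recipe, all the knockouts in a cohort can die abruptly within two weeks. The apparent cause is pulmonary edema, probably from acute lipid overload. Not every laboratory sees this, so check what your line tolerates, beginning with something gentler.

Before changing the food, though, section the aortic roots. Chow-fed knockouts can have mild lesions there while the opened aorta looks clean. Ten sections about 180 µm apart through the valve may give you a usable endpoint.

If you still need more disease, try a Paigen diet with 15% fat in a few knockouts for at least four weeks, without assuming it is safe. Observe breathing and activity twice daily from the start, and measure lipids beforehand, near day five and weekly. Stop the diet if they keep rising sharply, and euthanize any rat struggling to breathe. Keep everyone else on chow until the pilot is finished.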